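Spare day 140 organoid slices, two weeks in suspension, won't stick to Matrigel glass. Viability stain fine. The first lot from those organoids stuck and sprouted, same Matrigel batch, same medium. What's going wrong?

Most likely it's the two weeks in suspension. Even a few days afloat can stop healthy slices sticking, possibly because the cut faces heal over. Rounded edges would support this.

- Recut with a sterile blade, or halve small slices, and plate cut side down within an hour or two. This rescue is unproven, so slice fresh if you have whole organoids left.
- Use just enough medium to cover them overnight, keep them humidified, then top up gently and leave for 48 hours.
- Plate a few uncut spares alongside. If only the recut ones stick, it was the surface. If neither does, coat fresh glass with Matrigel over PDL, since this coating may have dried or aged.

If they still slide, pin them under a thin drop of undiluted Matrigel, set for 20 minutes at 37°C. Next time, keep spares as whole organoids and slice on plating day, with 1 to 3 hours of recovery. Any dead core tends to drop out, leaving a usable ring.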